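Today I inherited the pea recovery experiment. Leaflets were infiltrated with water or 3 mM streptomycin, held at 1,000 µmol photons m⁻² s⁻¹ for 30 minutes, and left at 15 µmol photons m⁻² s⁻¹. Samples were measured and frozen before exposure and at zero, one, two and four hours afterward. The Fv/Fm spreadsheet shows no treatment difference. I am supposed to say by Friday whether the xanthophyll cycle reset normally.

My first thought is to say yes, since the drug targets chloroplast ribosomes and the epoxidase is made in the cytosol. But that only tells me its synthesis is not the direct target. Streptomycin can hold back epoxidation in a leaf whose Fv/Fm looks just like the control's. Stalled photosystem II repair might be enough, though that explanation is unproven.

So I need the freezer samples. I will run both treatments by HPLC for violaxanthin (V), antheraxanthin (A) and zeaxanthin (Z), then plot the de-epoxidation state, 100 × (Z + 0.5A)/(V + A + Z), against time. If the curves peak together and the treated one falls later, epoxidation was slowed.

The gap could be only ten percentage points or so, and that expectation rests on little evidence. I must check that our replicates can resolve it. Before trusting a negative answer, I will also make sure our infiltration stops Fv/Fm from recovering in severely stressed leaflets. Until then, all I can report is that Fv/Fm recovered alike.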